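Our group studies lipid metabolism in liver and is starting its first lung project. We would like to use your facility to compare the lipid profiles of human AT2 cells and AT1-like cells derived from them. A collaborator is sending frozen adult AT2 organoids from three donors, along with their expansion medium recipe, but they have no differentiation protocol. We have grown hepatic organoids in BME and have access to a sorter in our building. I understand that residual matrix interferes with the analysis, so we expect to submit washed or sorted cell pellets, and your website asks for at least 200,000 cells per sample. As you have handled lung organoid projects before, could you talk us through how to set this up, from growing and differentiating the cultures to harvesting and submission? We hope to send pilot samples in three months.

I'd expand each donor as AT2 organoids, then split each culture into matched AT2 and serum-free AT1-like arms. Allow six weeks for recovery and expansion, three for a differentiation trial with one donor, and the remainder for the pilot.

Thaw into growth factor reduced BME with your collaborator's medium, adding 10 µM Y-27632 for the first few days. Seed around 100 to 200 cells per microlitre, feed every two to three days and passage every 10 to 14 days. Expect slower growth than liver, and bank early. Check HTII-280 and pro-SFTPC, and sort for HTII-280 if KRT5-positive basal cells appear.

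To differentiate, grow for ten days, then add a LATS inhibitor such as TRULI, starting at 10 µM, to complete expansion medium for seven days. Keep CHIR99021 and the growth factors in, since withdrawing them as well can leave adult organoids vacuolated and hard to dissociate unharmed. This works in heregulin-1 medium, so test it if yours uses EGF. Check AGER, CAV1 and SFTPC by qPCR and staining, expecting AT2 cells alongside largely transitional AT1-like cells. The fallback is 10% human serum, which works but introduces lipids that confound your comparison. Keep the basal medium, lipid supplements, BME lot and time since feeding matched.

To harvest, release organoids with cold cell recovery solution for 30 to 60 minutes and dissociate with TrypLE at 37°C to free trapped surfactant. Pipette and inspect every four minutes until mostly single cells, which can take 30 minutes for treated organoids and under five for controls. As the treated culture is mixed, sort live AGER-positive cells, passing AT2 controls through the sorter too. Digestion and sorting can lose fragile cells or surface AGER, so validate the sort against stained intact organoids. Wash three times in cold PBS, count, remove all liquid, snap-freeze and store at minus 80°C. Aim for 300,000 to 500,000 cells per pellet, using your trial to establish how many domes that takes.

For the pilot, send three replicate pellets per condition from one donor on dry ice, with cell counts, medium samples and a cell-free BME blank processed alongside. Please confirm tubes and lipid classes with us beforehand. Dipalmitoyl phosphatidylcholine should be higher in AT2 cells, which makes a useful check before you run all three donors as paired biological replicates.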